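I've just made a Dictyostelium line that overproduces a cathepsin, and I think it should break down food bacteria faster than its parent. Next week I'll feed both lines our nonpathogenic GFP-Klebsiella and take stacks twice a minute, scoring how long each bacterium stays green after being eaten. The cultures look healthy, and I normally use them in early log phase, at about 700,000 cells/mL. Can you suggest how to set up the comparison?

Start by slowing the parent. At your usual density it destroys Klebsiella within 3–5 minutes, so extra cathepsin could help without your noticing. Growing cells to 2–5 million/mL can extend the half-life to roughly 17 minutes without visibly reducing ingestion. This may not hold for every strain, so test the parent alone and choose the lowest density giving 15–20 minutes with normal motility and feeding. Then harvest both lines at that count every time, since a denser parent would flatter your overexpressor. Report any gain as applying to dense cultures.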